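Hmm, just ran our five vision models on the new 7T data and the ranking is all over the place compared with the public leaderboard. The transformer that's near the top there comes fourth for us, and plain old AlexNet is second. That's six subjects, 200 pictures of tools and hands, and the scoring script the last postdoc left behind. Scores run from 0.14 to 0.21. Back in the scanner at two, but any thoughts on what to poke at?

My bet is that the models are statistically tied. With six subjects and 200 pictures, that spread could be noise. Before two, plot each subject's scores and see whether the order holds. Later, bootstrap the paired model differences over subjects and images, and report ties where intervals span zero.

If the order is stable, check the script, which may suit AlexNet better. Look for final-layer-only extraction, class tokens instead of patch tokens, one preprocessing recipe for all models, missing eval mode, or a fixed ridge penalty. Use each model's own transforms, and choose layers and penalties by nested cross-validation. Check that it uses the leaderboard's metric too, since regression reweights features while representational similarity analysis doesn't, and they may give different orders.

Running it on the leaderboard's public data is the best check. If that reproduces their order, your difference is probably real, since tools and hands may favour simple shape features.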